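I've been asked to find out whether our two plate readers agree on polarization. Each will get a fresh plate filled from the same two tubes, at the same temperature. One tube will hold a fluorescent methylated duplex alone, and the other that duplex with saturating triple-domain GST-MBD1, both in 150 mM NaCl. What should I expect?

Bleaching during the first read can't affect the second, since each instrument gets its own plate. More interesting is the multidomain binder, because linked domains can cling to a target regardless of its marks, probably through charge. This fusion can lack methylation preference at 150 mM NaCl, and need 400 mM with 1.5 µM protein to tell full from hemimethylation. Labs disagree, so that needs checking in any methylation assay.

But I'm comparing instruments on one complex, which tumbles slowly whatever holds it together. Any nonspecific binding will be identical on both plates. I'll keep the buffer, expect a clear rise over free probe, perhaps around 100 mP, and see whether the instruments agree within replicate scatter.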